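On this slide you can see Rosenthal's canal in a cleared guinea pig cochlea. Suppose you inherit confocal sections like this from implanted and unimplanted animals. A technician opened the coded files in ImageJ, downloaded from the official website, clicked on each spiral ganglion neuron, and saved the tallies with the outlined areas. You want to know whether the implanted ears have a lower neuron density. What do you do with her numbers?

Ask who decided what was a cell. When the automatic plug-in ITCN makes that decision, its version matters. The copy on the ImageJ website reportedly works at a fixed threshold of 0.0 and finds over half as many again as a person would. In that case you would recount at 0.1 with the Santa Barbara version, or multiply by about 0.63 for a rough mean.

Here, though, the technician clicked on every neuron herself. ImageJ merely kept the tally, so no detection threshold was involved, and the download site is irrelevant. You use her numbers unchanged.

Take about five mid-modiolar sections for each region, setting aside any darkened by the electrode. Divide each tally by its area in square micrometres and multiply by 10,000. For example, 80 neurons in 40,000 square micrometres would give a density of 20, which is typical of an unimplanted ear. Average within each animal, compare the groups region by region, and write in your methods that the neurons were counted manually on coded images.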